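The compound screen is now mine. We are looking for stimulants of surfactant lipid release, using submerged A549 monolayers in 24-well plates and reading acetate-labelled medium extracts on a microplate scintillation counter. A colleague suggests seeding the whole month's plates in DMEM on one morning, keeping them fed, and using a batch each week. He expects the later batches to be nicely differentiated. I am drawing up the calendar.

I should seed each batch separately, about seven days before its harvest. Small wells grow crowded just as dishes do, and feeding won't prevent the decline. Older plates would secrete less per unit protein and could shed membrane lipid from dying cells, even with surfactant protein A looking excellent. I'll start at 3,000 cells per square centimetre, label during the final 48 hours, and normalise total medium lipid counts to well protein. Since the best day may shift in this format, I'll first check output and viability on days 4, 7 and 10.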